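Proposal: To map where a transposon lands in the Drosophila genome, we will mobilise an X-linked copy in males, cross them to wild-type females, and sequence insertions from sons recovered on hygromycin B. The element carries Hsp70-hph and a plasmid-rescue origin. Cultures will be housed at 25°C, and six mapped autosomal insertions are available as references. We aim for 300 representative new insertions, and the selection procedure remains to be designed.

Review: One might fear being swamped by the unmoved donor, but sons do not inherit their father's X.

My concern is that the filter used to collect events may be sensitive to the very property being surveyed. When survival rests on an inducible promoter's basal activity, location can decide who lives, probably because some surroundings allow less expression than others.

Here, sons with insertions in quiet regions could die despite carrying hph. The map would then favour permissive regions, and the authors might report that as the transposon's target preference. Many jumps could be lost altogether, since basal Hsp70 expression that is adequate for G418, puromycin or blasticidin can be inadequate for hygromycin. The extent of any bias is unknown, as the evidence for hph comes from a single site.

I recommend inducing every selection vial in a 37°C bath for 30 minutes, at 24 hours and on days 3, 5 and 7, submerged three-quarters to help the parents survive. Dose and induction should be calibrated together beforehand. Outcross heterozygotes from all six reference lines, and rear these and non-carriers on a dose series plus vehicle, with and without heat, four vials per condition. Use the lowest dose that kills every non-carrier, and check that each heated cross gives about half its heated vehicle yield. If some references remain poorly protected, the survey must be described as a map of selectable insertions.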